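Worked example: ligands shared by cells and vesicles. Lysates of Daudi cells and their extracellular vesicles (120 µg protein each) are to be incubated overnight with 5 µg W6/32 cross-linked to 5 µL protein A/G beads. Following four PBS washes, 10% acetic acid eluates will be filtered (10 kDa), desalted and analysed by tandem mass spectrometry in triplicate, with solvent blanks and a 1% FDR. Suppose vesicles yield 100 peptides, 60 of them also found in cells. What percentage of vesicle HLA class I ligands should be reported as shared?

W6/32 recognises a conformational epitope on HLA class I heavy chains assembled with β2-microglobulin. Acid releases the peptides from the captured complexes, and the 10 kDa filter separates them from the larger proteins. Calling the recovered peptides ligands therefore depends on the sample containing assembled class I molecules.

Daudi cells do not make β2-microglobulin. Their heavy chains fail to form normal peptide-loaded complexes and are largely retained in the endoplasmic reticulum and degraded. Neither the cells nor their vesicles offer W6/32 an appreciable target.

Where would 100 peptides come from? With only 120 µg of protein, we might worry that background would be large relative to a weak ligand signal. Here the problem goes further, because essentially no ligand signal is expected, and more lysate would not create one. The identifications would be fragments of abundant proteins, material adhering to the beads or antibody, and possibly carryover. Solvent blanks do not reveal what sticks to beads from a lysate. The 1% FDR limits incorrect sequence assignments, but says nothing about whether a peptide was bound to HLA. Background can also recur across triplicates and in both sample types, producing a convincing overlap.

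The arithmetic gives 60/100 = 60%, but this is only the overlap between two lists of recovered peptides. **No percentage of shared HLA class I ligands should be reported.**

To obtain that figure, repeat the experiment with a class I-positive line such as JY, or with Daudi in which β2-microglobulin has been restored. Confirm W6/32 staining first, and include an isotype pull-down or parental Daudi as the background control. Calculate the overlap after removing background peptides and checking that the remainder are mostly 8–11 residues long and fit the motifs of the line's alleles.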